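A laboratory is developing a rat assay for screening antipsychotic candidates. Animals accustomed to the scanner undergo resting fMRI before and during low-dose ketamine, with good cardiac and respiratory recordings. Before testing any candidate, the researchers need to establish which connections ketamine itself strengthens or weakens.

1. Most analysts would first regress out motion and the recordings. Why is that insufficient?

Structured artefacts can remain and imitate coupling. In people given ketamine, physiological or tissue regression can produce mostly increases, whereas independent component analysis (ICA) denoising produces mostly decreases. Whether this carries over to rats needs checking.

2. How should the laboratory check?

It should run spatial ICA per scan, inspect noise labels in both conditions, and jointly remove noise components, physiology and 24 motion terms. Keeping motion, it should repeat with physiology, tissue signals and ICA separately. It then tests atanh(r_ketamine) − atanh(r_before) across rats with false discovery rate correction. Changes common to all pipelines are robust. For the others, ICA is preferred if drug noise is substantial, although it may erase neural signal.

3. How can it tell whether a reversal merely reflects a larger model?

It should pad the tissue model with phase-randomised ICA and physiological regressors, each having |r| < 0.1 with its source. Matching the ICA result suggests nonspecific signal loss. Retaining the increases indicates that model size is not the explanation.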